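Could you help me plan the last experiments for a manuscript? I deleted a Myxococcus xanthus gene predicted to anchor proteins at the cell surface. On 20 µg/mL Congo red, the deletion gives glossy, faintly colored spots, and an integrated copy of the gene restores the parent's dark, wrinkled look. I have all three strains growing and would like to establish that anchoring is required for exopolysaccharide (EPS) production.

First find out whether the dye is harming your deletion. Even 20 µg/mL can inhibit envelope mutants, leaving little to stain, and your integrated copy would restore resistance as well.

Count colonies from triplicate dilution series with and without Congo red, then compare each strain's ratio of titers, dye over plain. In parallel, use separate calcofluor white (50 µg/mL) and trypan blue (20 µg/mL) plates. Claim an EPS requirement only if staining weakens there despite similar growth. If only survival suffers, report dye sensitivity with no detectable EPS change.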